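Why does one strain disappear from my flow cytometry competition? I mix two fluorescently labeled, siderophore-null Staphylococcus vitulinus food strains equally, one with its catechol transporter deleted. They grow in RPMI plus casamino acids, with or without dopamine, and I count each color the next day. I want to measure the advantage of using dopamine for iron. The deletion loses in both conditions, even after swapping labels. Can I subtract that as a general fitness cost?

Best answer: That could subtract the very function you are measuring. Casamino acids sometimes carry catechol-like iron ligands, letting transporter-positive cells win even without dopamine. How commonly lots do this is unknown, so check yours. Run dopamine-free competitions with and without the hydrolysate, each with and without about 20 µM FeCl₃. An advantage that depends on hydrolysate and vanishes with iron or complementation implicates ligand from the medium. In that case, use plain RPMI, or purified amino acids checked the same way, before measuring how dopamine shifts the ratio.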